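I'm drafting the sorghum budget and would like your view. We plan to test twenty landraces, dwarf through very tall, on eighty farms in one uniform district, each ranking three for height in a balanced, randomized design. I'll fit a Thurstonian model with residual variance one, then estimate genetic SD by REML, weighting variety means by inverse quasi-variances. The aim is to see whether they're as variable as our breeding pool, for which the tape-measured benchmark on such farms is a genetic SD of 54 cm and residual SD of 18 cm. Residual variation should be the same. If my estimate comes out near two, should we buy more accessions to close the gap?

With residual variance fixed at one, your benchmark is 54 divided by 18, or three, so an estimate of two would seem to mean 36 cm. The uniform district and randomization make environmental confounding a small worry, and height is easy to rank. But can these rankings recover a spread as large as three?

Rankings reveal distance only through how often the order flips. Once a tall landrace always beats a short one, the data look the same whether the gap is one meter or two. For normally distributed variety means, a genetic SD of three reverses about 10 percent of pairs, and an SD of two about 15 percent. Your eighty farms give 240 pairs, not all independent, so the distinction rests on roughly 25 versus 35 reversals, with the true order also estimated from only twelve appearances per landrace.

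Then comes the weighting. Your dwarfs and giants may lose or win nearly every comparison, which leaves their means poorly bounded and their quasi-variances huge. Those entries carry much of the genetic variance, yet they will count least in the REML step, while the closely matched middle counts most. Unconstrained fits can exaggerate extreme means, so I am not certain of the net bias, but I expect this procedure to understate a large spread. If the landraces fall into distinct height classes, the gaps between classes may not be estimable at all. An estimate near two could therefore quite plausibly come from a collection as variable as your breeding pool.

I would not buy accessions on that result, and I am confident it would be too weak to establish a gap. Budget instead for tape measurements of the same 240 plots, estimate the genetic SD in centimeters, and buy only if its confidence interval falls clearly short of 54.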